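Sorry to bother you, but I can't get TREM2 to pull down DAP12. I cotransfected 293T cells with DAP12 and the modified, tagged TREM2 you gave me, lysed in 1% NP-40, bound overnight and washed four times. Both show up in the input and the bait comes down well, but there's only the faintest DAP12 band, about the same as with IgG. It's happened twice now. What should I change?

Change the detergent first, since NP-40 can disrupt the transmembrane interaction between TREM2 and DAP12. Before repeating, though, check the sequence of that modified construct.

- If the transmembrane region is intact, lyse in 1% digitonin, bind for two hours at 4 °C, and wash three times in 0.1% digitonin. DDM is a good alternative.
- If TREM2's K186 is mutated or its transmembrane segment replaced, switch to wild type, because that lysine pairs with DAP12's D50. Check that residue too.

Run wild-type and modified TREM2 side by side in both detergents, keeping the IgG control. Recovery in digitonin implicates the lysis, while binding only to wild type implicates the construct. If neither works, crosslink the cells with 1 mM DSP before lysis, or pull on DAP12 instead.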